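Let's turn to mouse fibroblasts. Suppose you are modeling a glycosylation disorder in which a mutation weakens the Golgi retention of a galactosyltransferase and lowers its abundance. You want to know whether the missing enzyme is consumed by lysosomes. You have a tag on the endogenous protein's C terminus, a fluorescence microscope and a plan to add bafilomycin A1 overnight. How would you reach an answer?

If you saw a bright Golgi and ruled out lysosomes, you could be discarding the right answer. Many hours of bafilomycin can leave rescued protein in the Golgi, wherever it would ordinarily be destroyed. We have only qualitative staining of GNPTαβ in one human knockout line to go on, so your mouse enzyme needs its own check.

First, leave the cells untreated and blot for the tag with a long exposure. Small bands enriched in the mutant are most likely digestion products. To ask whether they are in lysosomes, feed normal and mutant cells dextran-coated magnetite for a day, chase for a day, collect the lysosomes magnetically and blot again.

Now, what would an empty lane mean? Perhaps the enzyme arrived and was digested. That is why you also give parallel cultures E64d, leupeptin and pepstatin A for 24 hours, for both isolation and microscopy. Include both organelle markers and enzyme-knockout controls.

When those inhibitors show lysosomes and bafilomycin shows Golgi, go with the inhibitors. When neither shows lysosomes, infer delivery from surplus enzyme or fragments in mutant lysosomes in either arm, and without that surplus, draw no conclusion.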